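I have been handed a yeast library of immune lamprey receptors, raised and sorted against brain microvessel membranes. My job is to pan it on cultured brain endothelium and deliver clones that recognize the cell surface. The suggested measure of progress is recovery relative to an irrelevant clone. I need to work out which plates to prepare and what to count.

A pool with this history can start out giving about three times as much recovery on decellularized matrix as on live cells. That is established for dextran sulfate-treated matrix followed by bEnd.3 cells. My irrelevant clone would give no warning, since beating it only means that something in the well holds my yeast.

My main decision, then, is to put matrix made by the target cells ahead of the cells in every round, beginning with round one.

The matrix plates need a head start. I will grow the cells to about 90% confluence and give them 4–6 days with 5% dextran sulfate of about 500 kDa to encourage deposition. Then I will remove the cells without enzymes and confirm that matrix remains. Each round also needs a confluent plate grown normally.

On panning day, everything stays at 4°C. I will block both plates for 30 minutes in PBS with 1% BSA, then rock about 0.85 × 10⁶ induced yeast per cm² on the matrix for two hours. The unbound yeast are the ones I want. I will gather them with two washes, put them on the cells immediately, and rock for another two hours. After three washes, I will recover what is bound.

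For each surface, I need yeast recovered divided by yeast applied to that surface. The balance can swing beyond tenfold in favor of cells within three rounds. I shouldn't credit all of that to subtraction, since the procedure hasn't been compared with leaving it out, and cell selection might do much of the work.

Could I skip it? I would first need equal samples run in parallel on matrix, cells and blocked empty wells, in triplicate, alongside the irrelevant clone. Only cells could exceed both controls, and staining would have to show matrix surviving the washes. Short of that, I subtract, so I will seed the matrix plates first.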